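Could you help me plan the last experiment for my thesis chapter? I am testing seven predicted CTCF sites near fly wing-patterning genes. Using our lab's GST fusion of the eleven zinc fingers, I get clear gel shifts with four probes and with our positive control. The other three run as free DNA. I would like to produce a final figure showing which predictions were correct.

Keep those three open until you have tested full-length protein. The finger region of fly CTCF can miss authentic sites even while shifting your control.

First, fuse the whole reading frame to GST. Bacterial expression gives adequate active protein, so size is no reason to truncate it. Confirm that your preparation is intact (about 120 kDa by calculation), and induce at a lower temperature if necessary.

Next, titrate it against all seven probes, starting around 0.2 µg. Carry along your positive control, an unrelated fragment and plain GST. Resolve the complexes on a cold 3.5% native gel.

For a figure showing both constructs, match their molarity using pmol = ng/kDa. Thus 200 ng of the long fusion calls for about 1.7 pmol of the short one in an equal volume.

Finally, with clean controls, label any probe shifted only by complete CTCF as bound. A motif mutation can settle doubts about specificity. Reserve "negative" for probes that never move in a full-length series where the control does, and limit the chapter's claim to binding in vitro.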